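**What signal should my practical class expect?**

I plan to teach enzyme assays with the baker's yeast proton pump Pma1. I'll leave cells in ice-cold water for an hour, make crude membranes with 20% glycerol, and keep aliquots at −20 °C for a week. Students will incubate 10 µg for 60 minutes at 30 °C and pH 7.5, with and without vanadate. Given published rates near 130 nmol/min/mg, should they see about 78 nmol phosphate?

**Best answer**

You're predicting the behaviour of thawed material from a figure for fresh. Proteins vary in their tolerance of freezing, so a mixture can come back with a different balance of activities. Even a cryoprotectant is no guarantee. Dye-labelled EF-Tu, a protein used in single-molecule work, sometimes gives a false shape signal after freezing in glycerol, for reasons unknown.

Your aliquots would also give a believable signal with the wrong meaning. The pump's contribution will fall far short, and students will attribute other enzymes' phosphate to it.

Pma1 happens to suffer twice. Glucose starvation removes about 80% of its activity, and frozen storage alone about half. With both, expect next to nothing from the pump. Vanadate will still suppress roughly 10 nmol, but that can all be oligomycin-sensitive background.

To approach 78 nmol, skip the hour in water and prepare membranes on the day of the class. Give each pair uninhibited, 400 µM vanadate and 40 µM oligomycin wells, plus standards spanning 0–100 nmol. Have them subtract the oligomycin-sensitive phosphate from the vanadate-sensitive phosphate to obtain Pma1's share.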